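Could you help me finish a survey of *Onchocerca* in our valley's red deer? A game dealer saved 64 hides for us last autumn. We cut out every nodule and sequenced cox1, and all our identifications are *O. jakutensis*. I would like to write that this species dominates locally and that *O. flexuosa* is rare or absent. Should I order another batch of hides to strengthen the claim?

More hides will not help. Skinning takes *O. jakutensis* nodules off with the hide but tends to leave *O. flexuosa* nodules in the fascia of the back muscles, so yours may have left with the venison.

For now, report the proportion of hides with confirmed *O. jakutensis*, and say that *O. flexuosa* was inadequately sampled and could be common. Next season, attend skinning and pair each hide with its untrimmed carcass. Search the inner hide, then the carcass fascia from shoulder blades to sacrum and over the thighs. Identify worms from both before claiming dominance.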